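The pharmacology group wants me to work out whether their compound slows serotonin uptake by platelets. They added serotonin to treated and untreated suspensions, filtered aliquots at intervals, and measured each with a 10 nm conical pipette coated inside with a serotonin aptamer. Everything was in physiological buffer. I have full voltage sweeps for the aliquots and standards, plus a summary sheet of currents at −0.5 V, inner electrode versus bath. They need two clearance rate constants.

My rates depend on concentrations, and that sheet probably cannot supply them. Negative bias is normally the high-current branch. The serotonin aptamer expands on binding, diluting its charge and weakening rectification, which lowers the high current and lifts the low one. A looser layer should also let ions move faster, lifting both. So the effects nearly cancel in the sheet's column, and rapid uptake could look like none. I need the low branch, where they add.

I will start by computing r = log10(|I(+V)|/|I(−V)|) from the raw sweeps. About −0.5 would confirm the coating and put that branch at positive bias.

Next I will ask for microbalance or molecular dynamics evidence that their tethered construct expands. A frequency rise would suggest contraction instead, and serotonin's charge settles nothing. I will also verify a radius near the 5 nm layer thickness, since a 20 nm opening could lose the response.

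Then I will calibrate (I − I0)/I0 at +0.5 V, with I0 from the blank. Current should climb with serotonin and drop as platelets remove it. The standards must define my usable range, because the sensor can saturate well below the solution dissociation constant. Saturated early aliquots would mimic a lag and need diluting.

If I model the signal, I will use a permeable charged layer, multiplying charge density by h0/h and diffusivity by h/h0 as thickness goes from h0 to h. Charge alone would undershoot. The diffusivity scaling is assumed, so this is only a qualitative check.

Before fitting, I want to see r becoming less negative with serotonin, little trend at negative bias, and no response from a scrambled sensor or the compound alone. Cancellation may be imperfect in their pipettes, so I will inspect both branches.

Only then will I convert currents to concentrations and, if decay is first order, fit ln C = ln C0 − kt for each condition.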